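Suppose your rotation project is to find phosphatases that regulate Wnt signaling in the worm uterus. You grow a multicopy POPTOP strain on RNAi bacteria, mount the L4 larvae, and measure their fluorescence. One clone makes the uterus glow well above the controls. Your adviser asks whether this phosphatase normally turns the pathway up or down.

In the L4 gonad, POPTOP can rise with nuclear POP-1, the very protein you expect to repress it. Remove LIT-1, an activator that drives POP-1 export, and you get two or three times the signal. So your glow fits either answer. To choose, look at GFP::POP-1 in uterine nuclei, then count seam cells in the offspring of treated mothers. More nuclear POP-1 and fewer than sixteen cells per side point toward an activator. Without such evidence, withhold judgment. Not every lab sees this reversal, so try a lit-1 mutant yourself.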